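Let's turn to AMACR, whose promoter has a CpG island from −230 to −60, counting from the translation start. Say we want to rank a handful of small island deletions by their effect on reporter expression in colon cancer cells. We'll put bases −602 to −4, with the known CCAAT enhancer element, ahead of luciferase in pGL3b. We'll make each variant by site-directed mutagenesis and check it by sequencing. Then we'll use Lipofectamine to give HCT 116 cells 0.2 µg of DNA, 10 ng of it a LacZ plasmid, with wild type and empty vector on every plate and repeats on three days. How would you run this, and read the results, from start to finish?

We would rank the deletions by luciferase activity, normalised to LacZ and expressed relative to wild type on the same plate. We would transfect equally pure, sequence-verified plasmids into triplicate wells, lyse at about 48 hours, and read both enzymes within their linear ranges. After confirming that wild type stands well above empty vector, we would average the log ratios across the three days, treating each day as one replicate and overlapping variants as unresolved. LacZ corrects for delivery, and wild type corrects for daily variation. Since the constructs differ only by their deletions, lower activity points to lost activating sequence and higher activity to lost repression in this reporter.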